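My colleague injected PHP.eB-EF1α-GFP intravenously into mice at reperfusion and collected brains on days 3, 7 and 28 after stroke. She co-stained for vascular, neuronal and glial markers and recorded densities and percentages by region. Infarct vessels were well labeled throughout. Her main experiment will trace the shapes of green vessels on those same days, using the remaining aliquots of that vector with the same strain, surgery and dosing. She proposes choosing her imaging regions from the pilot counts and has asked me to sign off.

Her pilot supports the plan, and she can use the counts as they stand.

A GFP pilot becomes unreliable when it stands in for a vector carrying something else, particularly a transcription factor, or when healthy animals stand in for injured ones. Both cargo and injury can alter the endothelium through which PHP.eB enters, so the labeled population can change even though capsid and promoter stay fixed.

Here, the main experiment uses the remaining aliquots of the very vector she tested. GFP is its only cargo, and she has already mapped it after the same injury, with the same dosing, on the days she cares about. There is no second construct whose behavior she needs to predict, and another mapping cohort would spend animals without informing her decision.

She should select the regions with enough labeled vessels, use the pilot densities to set the number of fields per brain, and begin tracing, with the mouse as the unit of analysis. I am happy to sign off.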